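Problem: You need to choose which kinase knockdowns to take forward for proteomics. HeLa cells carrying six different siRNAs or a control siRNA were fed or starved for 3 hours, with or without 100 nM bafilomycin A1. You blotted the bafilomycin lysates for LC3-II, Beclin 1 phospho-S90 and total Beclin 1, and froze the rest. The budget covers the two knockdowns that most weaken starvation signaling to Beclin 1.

Solution: Blot the frozen drug-free lysates before choosing. At this dose and duration, bafilomycin induces S90 phosphorylation even in fed cells, apparently through reactive oxygen species. That raised reference can compress the starvation response. A knockdown might also alter the response to the drug, sending you after the wrong kinase.

1. Calculate P = phospho-S90/total Beclin 1 for every lysate.
2. For each siRNA, calculate P(starved)/P(fed) from drug-free lanes only. Choose the two that reproducibly lower this ratio most relative to the control siRNA, checking that the fall reflects a weaker starved signal and not a higher fed baseline.
3. Calculate P(fed with bafilomycin)/P(fed) separately, from samples on one gel. Keep this out of the ranking, since the drug and starvation have not been shown to use the same kinases.
4. To investigate a drug-induced band, pretreat fed cells with 5 mM N-acetylcysteine for 1 hour, then incubate with and without bafilomycin. Loss of the band supports an oxidative cause.

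Evidence for the drug effect is limited and qualitative, so no standard correction factor can rescue a ranking made from treated lanes.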